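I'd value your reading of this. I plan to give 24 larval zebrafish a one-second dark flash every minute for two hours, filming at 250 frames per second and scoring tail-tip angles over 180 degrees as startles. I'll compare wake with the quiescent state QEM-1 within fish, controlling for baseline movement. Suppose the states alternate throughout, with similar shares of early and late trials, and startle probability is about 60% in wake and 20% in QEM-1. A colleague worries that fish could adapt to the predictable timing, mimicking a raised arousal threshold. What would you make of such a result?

Repeated dark flashes can habituate larval zebrafish, and 120 flashes at one-minute intervals could well reduce responding over the session. The question is whether that decline could produce a difference between states. To do so, it would need QEM-1 trials to fall disproportionately late, when responses are weakest. Here the states alternate throughout and have similar shares of early and late trials, so habituation acts on both about equally. Even a fall from 80% to 20% between the first and second hours, combined with a ten-point imbalance in late trials, would create a gap of only six percentage points, against the 40 observed.

Learning the timing itself is a slightly different possibility. However, the schedule is equally predictable in both states, so anticipation alone should affect both. Fish would have to time the minute accurately and slip into QEM-1 just before the flashes they were going to ignore. Nothing described suggests that, and it could be checked in the existing recordings by plotting state onsets against time since the last flash.

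Another consideration is that a stationary fish might be less likely to reach the scoring criterion than one already moving. Controlling for baseline movement addresses this, and a bend exceeding 180 degrees, filmed at 250 frames per second, is unlikely to be confused with routine swimming often enough to explain a threefold difference.

The result would therefore support a real, reversible reduction in responsiveness during QEM-1, consistent with a raised arousal threshold, and adaptation would not be a credible explanation for it. Plotting response probability against trial number for each state should show the colleague that the gap persists through the session. Since only one stimulus strength is used, the precise claim is reduced dark-flash responsiveness, and measuring the size of the threshold shift would take graded stimuli.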